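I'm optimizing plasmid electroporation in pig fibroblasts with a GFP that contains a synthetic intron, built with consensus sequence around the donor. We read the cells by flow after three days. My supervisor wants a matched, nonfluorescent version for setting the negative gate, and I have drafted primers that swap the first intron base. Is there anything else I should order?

Order primers that change both of the first two intron bases. Your single mutant is likely to give a sizable green population, possibly near the parent's, and a gate set on it would discard real positives. Such mutations devastate natural genes, but strong flanks and high plasmid numbers probably allow enough splicing to light up a reporter.

Start by confirming that the last exon base and intron positions three to six really are consensus. If so, darkness takes two hits, so make the double donor mutant and, as a backup, one donor change combined with an altered flank.

Electroporate these, your single mutant and the parent separately, each with a red transfection marker, and include a marker-only sample. On day three, compare percent green and intensity among red cells under identical gates. Adopt a two-hit construct only if it matches the marker-only background.

This expectation rests on one intron in human and mouse cells, so that run is your check that it holds in pig. Calling the construct unspliced would also require examining its RNA.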